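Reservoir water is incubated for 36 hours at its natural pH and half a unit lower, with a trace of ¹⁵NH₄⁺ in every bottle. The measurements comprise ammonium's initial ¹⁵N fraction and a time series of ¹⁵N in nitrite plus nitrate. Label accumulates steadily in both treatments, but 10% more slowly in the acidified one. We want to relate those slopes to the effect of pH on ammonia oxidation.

Reading this as 10% inhibition confuses label transfer with oxidation. At oxidation rate R and ammonium ¹⁵N fraction F, labeled product P forms as dP/dt = R × F. Regeneration of unlabeled ammonium lowers F, so integrating gives:

R = ΔP / (mean F × Δt).

The ratio of treatment slopes thus equals the true rate ratio multiplied by the ratio of mean F values. A 10% lower mean F would explain everything, reproducibly and with little curvature. Therefore, track F in both treatments and use its time average, or verify the decrease by parallel ¹⁵NO₂⁻ dilution.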